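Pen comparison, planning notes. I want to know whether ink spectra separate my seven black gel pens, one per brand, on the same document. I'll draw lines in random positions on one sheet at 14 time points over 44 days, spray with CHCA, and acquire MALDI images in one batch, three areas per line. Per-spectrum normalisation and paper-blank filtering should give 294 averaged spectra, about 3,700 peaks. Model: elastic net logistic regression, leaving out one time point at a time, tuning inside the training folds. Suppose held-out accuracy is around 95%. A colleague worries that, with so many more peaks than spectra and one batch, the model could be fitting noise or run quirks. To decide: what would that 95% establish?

Let's count what we have. Seven pens at 14 times give 98 lines, each sampled three times. Each fold trains on 91 lines and tests on seven, with all three areas of a line staying together. Guessing gets about 14%, or 42 of the 294 spectra, whereas 95% means about 279 correct, equivalent to roughly 93 lines.

Now we set 3,700 peaks against those 91 training lines. There is ample freedom to fit noise, but noise fitted in training will not predict unseen lines. Tuning stays inside the folds, normalisation is per spectrum, and blank filtering does not use pen labels, so we have no evident route for the answers to leak. Counting lines as our units, chance accuracy fluctuates by roughly four percentage points, against a gap of about 80.

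Could run quirks bridge that gap? Matrix thickness varies across a sheet, and sensitivity can drift over hours of imaging, perhaps by tens of percent as a rough allowance. To identify seven pens, though, those changes must track pen identity across 14 separate lines each. Random placement breaks that link for spatial effects, and for drift too, provided we don't acquire the lines grouped by pen. Normalisation also removes much of the overall intensity variation. Meanwhile, different dyes, surfactants and polymers can give whole peak series present in one ink and absent from another, a much stronger contrast. Using one batch actually avoids confounding pens with separate runs.

So the 95% would establish that the spectra distinguish these seven pens on this sheet, in this run, including lines of held-out ages within the 44-day span. That answers our same-document question, and noise or run quirks are unlikely explanations. Recognising brands in general, or transferring the model to other papers or runs, would need additional pens, sheets and batches.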